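Attaching a label makes a new molecule, whose interactions may differ from the original's. In binding assays, adding a dye can turn a soluble peptide insoluble, even when the dye sits away from the binding motif. The reason is unknown, and the peptide is then best used unlabelled.

Likewise, a bulky purification tag on the inner tail of the A2A adenosine receptor weakens its response to activating drugs, probably by hindering its signalling partner, although blockers bind normally. In both cases, an apparent reassurance misses the change.

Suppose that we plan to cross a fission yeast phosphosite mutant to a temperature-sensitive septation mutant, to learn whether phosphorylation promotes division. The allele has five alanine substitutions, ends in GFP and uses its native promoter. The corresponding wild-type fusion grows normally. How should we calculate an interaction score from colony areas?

GFP corresponds to the dye or purification tag, and the healthy wild-type fusion is the reassurance. It cannot exclude an effect needing both GFP and the alanines. In budding yeast, Myc-tagged net1-6cdk reportedly worsens mitotic exit mutants that untagged net1-6cdk suppresses, for reasons unknown. For our allele this is only a suspicion, but even the score's sign could be wrong.

Before crossing, install the five substitutions alone at the native locus, and sequence the whole gene. Score several untagged doubles against the product of the single mutants' relative growth, at temperatures around the growth limit. Comparing tagged and untagged versions of both alleles in the septation mutant should show whether GFP matters.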